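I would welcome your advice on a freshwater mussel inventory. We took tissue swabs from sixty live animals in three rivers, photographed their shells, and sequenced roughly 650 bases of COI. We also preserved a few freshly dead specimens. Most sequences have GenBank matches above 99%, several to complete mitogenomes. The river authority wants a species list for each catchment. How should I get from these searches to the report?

Your searches show which records resemble your mussels, but the names on those records still need testing. Similar shells can be confused, and sequencing an entire mitogenome does not correct its label. I would proceed as follows.

1. Draw up a checklist for these and neighbouring catchments, including older names. Record which species have COI and 16S references. If the true species is unrepresented, a mislabelled hit can look unopposed.

2. Obtain several independent sequences per species, ideally from expertly identified museum vouchers. Fill gaps by sequencing identified material. Many freshwater mussels have separate female-transmitted and male-transmitted mitochondrial genomes, so compare the same type throughout.

3. Extract your exact barcode region from every reference, align it with your sequences, and infer a bootstrapped maximum-likelihood tree for each marker. Give this the most care. Every record you rely on should cluster with independently identified mussels of the same name.

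4. Quarantine records that join another species or sit far outside their own. They could be errors or real divergent lineages, and the tree alone cannot settle which.

5. Among verified records, divide differing sites by compared sites for each pair. Thirteen differences across 650 sites would be 2%. Place cutoffs between the within-species and between-species distances. Where those overlap, distance alone cannot decide.

6. Compare each animal with the remaining records that share its best hit's name. If only that hit is close, investigate it.

7. Check the shells and sequence 16S, which brings in different references. When these contradict COI, examine both the reference and possible contamination. Use nuclear markers where hybridisation or shared mitochondria are plausible.

8. Try the finished database on identified specimens withheld from it.

Report species where the evidence agrees. Mark the rest as provisional, and keep their DNA, photographs and any vouchers. I cannot predict how many references will fail, but your trees will show which need attention.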